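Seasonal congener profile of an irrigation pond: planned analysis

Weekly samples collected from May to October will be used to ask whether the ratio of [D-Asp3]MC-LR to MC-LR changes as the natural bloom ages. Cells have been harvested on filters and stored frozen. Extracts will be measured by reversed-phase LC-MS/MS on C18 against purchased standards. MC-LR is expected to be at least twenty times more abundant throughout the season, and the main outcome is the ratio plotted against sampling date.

The signal at m/z 981.5 arises from any form of MC-LR lacking one methyl, wherever that methyl belonged. Forms lacking it on the Adda backbone can leave the column with [D-Asp3]MC-LR and break into the same 135.1 and 213.1 ions. They could thus exaggerate our ratio, or mimic a seasonal trend, while satisfying retention and ion-ratio tolerances.

We will therefore derive the numerator from 981.5 → 539.3, accepting it only when 375.2 confirms it. Together these fragments fix the site of demethylation. We will also track 553.3, 361.2 and 585.3, which lie 14 Da from the analyte's fragments and indicate Adda variants when they peak together beneath it.

Before the series, we will validate the transitions, determine quantitation limits for these fainter ions, and confirm separation from [Dha7]MC-LR, which shares 539.3 and elutes near MC-LR.

Little is known about usual variant abundance, so each week's extract will be quantified independently on 539.3, 375.2 and 135.1. The selective values should coincide. Any excess on 135.1 will be recorded as suspected isomers and excluded from the ratio.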